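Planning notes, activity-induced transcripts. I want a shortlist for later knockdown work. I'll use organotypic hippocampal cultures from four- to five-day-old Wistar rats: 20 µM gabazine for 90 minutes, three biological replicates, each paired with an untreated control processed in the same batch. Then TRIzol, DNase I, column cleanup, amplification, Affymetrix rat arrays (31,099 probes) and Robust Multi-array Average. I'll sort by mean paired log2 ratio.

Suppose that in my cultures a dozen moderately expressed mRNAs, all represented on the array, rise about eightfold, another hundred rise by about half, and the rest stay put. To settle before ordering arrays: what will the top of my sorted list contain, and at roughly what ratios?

An eightfold rise is 3 log2 units, whereas a rise by half is about 0.58. The ranking depends on how these compare with the largest chance values among some 31,000 probe sets.

Sorting by ratio alone could let noisy, unchanged transcripts reach the top. However, Robust Multi-array Average keeps variance fairly low at weak intensities, and pairing removes much of the batch variation. As a rough estimate, a standard deviation of 0.2–0.3 for one paired log2 ratio gives 0.12–0.17 for the mean of three. The most extreme unchanged probe sets would lie about four standard errors out, at 0.5–0.7, with a few unusually variable ones perhaps approaching 1. Noise would need to be several times larger to displace the strong responders, although it is already enough to compete with the weak ones.

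The other concern is compression of ratios by background and cross-hybridisation. Moderately expressed transcripts are well placed between background and saturation, so they should retain roughly 70–90% of their log2 change. Amplification bias is largely shared by treated and control samples, and changes in only 112 transcripts will hardly disturb quantile normalisation. Compression therefore lowers the numbers without closing the gap between the groups.

The top of the list should contain essentially all of the dozen strongly induced mRNAs, at roughly four- to sevenfold, or log2 ratios of about 2–2.7. Some may appear more than once through multiple probe sets, and an occasional poor probe set may under-report. A clear drop should follow, to a band at roughly 1.3- to 1.6-fold in which the hundred modest responders mix with unchanged transcripts. The arrays are worth ordering for a shortlist drawn from above that drop, while candidates below it would need qPCR confirmation before knockdown.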